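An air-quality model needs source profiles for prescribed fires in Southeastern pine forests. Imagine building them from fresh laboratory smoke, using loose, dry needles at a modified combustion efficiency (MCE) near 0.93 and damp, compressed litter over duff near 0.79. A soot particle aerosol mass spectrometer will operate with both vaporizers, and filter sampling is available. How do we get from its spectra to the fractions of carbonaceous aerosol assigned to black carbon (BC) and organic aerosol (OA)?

The damp beds will smolder, and in such smoke about 90% of the apparent BC signal lies at C₅⁺ and beyond. To see how that reaches the model, let R = BC/OA. The BC fraction is then R/(1 + R), and the OA fraction is 1/(1 + R). When R is small, any proportional error in it passes almost unchanged into the BC fraction.

The instrument obtains BC by vaporizing particles with a 1064 nm laser and counting carbon cluster ions. Adding every cluster assumes that all of them came from BC already in the smoke. Yet the laser likely makes char from organics, and ordinary organic fragments may also be mistaken for clusters, as at m/z 60.

Split the signal into A, from C₁⁺–C₄⁺, and B, from the rest. With B/(A + B) near 0.9, the total is roughly ten times A. The total gives a ratio above thermal-optical values, while A gives agreement in both smoldering and flaming smoke. Hence we take R = (BC from m/z 12, 24, 36 and 48)/OA. For the dry needles, the total works too.

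Three steps test this on a particular instrument.

1. Obtain an independent R from parallel filters, using NIOSH-870 with adsorbed vapor corrected for: R = elemental carbon/(1.8 × organic carbon). Values near zero will separate smoldering beds poorly.
2. Measure high-resolution B/OA in one smoldering sample with and without the laser. If signal remains without it, try refitting or calculating B(on) − B(off) × OA(on)/OA(off). Resolved peaks exclusive to laser operation suggest char or real refractory material.
3. Compare R from each sum with the filter result.

Other fuels, intermediate MCE and aged plumes may behave differently, so label each profile as fresh smoke with its fuel and MCE. Build it from the full sum where that agrees, from C₁⁺–C₄⁺ where only that agrees, and from the filters where neither does.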